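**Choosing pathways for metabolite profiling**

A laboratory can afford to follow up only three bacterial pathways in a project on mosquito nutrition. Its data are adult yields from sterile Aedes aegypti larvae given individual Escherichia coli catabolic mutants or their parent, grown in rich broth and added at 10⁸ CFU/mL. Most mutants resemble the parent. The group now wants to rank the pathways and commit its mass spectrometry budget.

Before ranking, retest the mutants at about 10³ CFU/mL. A heavy inoculum can hide a pathway's contribution, probably by delivering nutrients that bacteria would otherwise make from the diet. The present data could therefore discard the best candidates, and extra replication would leave that compensation intact.

Run every mutant and its parent at both doses together, with washed cells, plated dose checks, equal food and uninoculated controls. If the parent fails at the low dose, titrate upwards to the lowest reliable one. Score individually housed larvae daily for 14 days in about five independent replicates. Count viable bacteria in the water over time and in fourth instars.

Fit the binomial model adult ~ strain * dose + (1 | replicate), comparing mutants with the parent within doses and correcting for multiple comparisons. Prioritise mutants that give fewer adults at the low dose despite normal counts, and confirm them by complementation. Reduced counts may merely indicate poor growth or colonisation.

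Masking has been shown only for fatty acid degradation in this host on fish food, so the paired doses must establish it for other pathways.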